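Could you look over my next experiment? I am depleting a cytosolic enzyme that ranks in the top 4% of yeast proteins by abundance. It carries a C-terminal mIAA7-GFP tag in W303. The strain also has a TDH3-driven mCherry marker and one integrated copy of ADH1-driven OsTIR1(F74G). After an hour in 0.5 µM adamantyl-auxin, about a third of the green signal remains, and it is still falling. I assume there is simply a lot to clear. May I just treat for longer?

The signal left after auxin reflects a balance between synthesis and degradation, and extra receptor stops helping once there is enough. When OsTIR1(F74G) comes from the very strong TDH3 promoter, some targets actually persist more after treatment and suffer more loss beforehand. In your strain, TDH3 drives only mCherry. The receptor comes from the moderate ADH1 promoter, so that concern does not apply. Your reading is sensible, because proteins in the top 5% may need two hours or longer. Keep the strain and extend the treatment.

1. Grow your strain alongside a control without the GFP tag and a tagged control without receptor. Use the same medium and keep all three growing throughout.

2. Measure green fluorescence in the controls. Call the untagged background B and the receptor-free signal N.

3. Record your strain's untreated signal, F(0), and add 0.5 µM adamantyl-auxin. Measure F(t) at 15, 30, 60, 90 and 120 minutes, with later samples if the decline continues.

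4. Treat a parallel culture with up to 5 µM if you want to try for more speed. Expect only a slight benefit at best.

5. Calculate basal loss as 1 − (F(0) − B)/(N − B). This tells you how much protein the receptor removes before you treat.

6. Calculate the fraction remaining as (F(t) − B)/(F(0) − B). Subtracting B keeps autofluorescence from being counted as surviving enzyme.

7. Schedule your assay for the earliest time at which the remainder is low enough for your question.

Do not hold this enzyme to the 90% loss in 30 minutes that somewhat less abundant proteins can reach. If the curve eventually flattens, continued synthesis is a probable reason, and additional receptor is unlikely to help. These timings rest on only a few proteins, so let your own curve set the schedule.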